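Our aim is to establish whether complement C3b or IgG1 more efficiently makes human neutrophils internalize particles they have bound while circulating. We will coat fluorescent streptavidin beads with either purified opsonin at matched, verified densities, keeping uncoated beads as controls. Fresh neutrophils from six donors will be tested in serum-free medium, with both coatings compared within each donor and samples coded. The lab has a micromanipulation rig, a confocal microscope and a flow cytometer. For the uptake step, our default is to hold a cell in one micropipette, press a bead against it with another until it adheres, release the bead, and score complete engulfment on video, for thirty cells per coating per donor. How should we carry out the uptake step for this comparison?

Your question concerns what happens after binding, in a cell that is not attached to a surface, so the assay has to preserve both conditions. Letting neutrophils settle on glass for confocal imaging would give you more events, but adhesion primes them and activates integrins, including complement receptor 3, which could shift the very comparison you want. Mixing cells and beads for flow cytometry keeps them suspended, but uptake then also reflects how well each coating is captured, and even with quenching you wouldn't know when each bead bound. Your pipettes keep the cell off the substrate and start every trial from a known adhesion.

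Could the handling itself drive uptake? It could, and treating both coatings alike would not protect you. If suction and sustained pressure add to a weak receptor signal, a poor opsonin might succeed nearly every time, while a good one has little room to improve. Your uncoated beads could stay negative throughout, having no opsonin signal to reinforce.

You would need experimental results from both techniques to know whether this tie really arises, as logic only makes it possible. In the limited data available, micropipettes do tend to make C3b and IgG look alike, even though C3b beads bound in suspension are more often left on the surface. Handling is the suspected reason, without direct proof.

Since you care about circulating cells, give up knowing each bead's moment of attachment and mix them freely. Tag the beads with an Atto647 oligonucleotide and shake about ten per cell at 37°C for 10 to 25 minutes. Split the samples on ice, add buffer or 1 µM complementary quencher oligonucleotide for ten minutes, then fix for cytometry. Rank the coatings within each donor by the fraction of mean cell-associated fluorescence protected from quenching, using free beads to correct for any unquenched remainder. A coating that binds well but enters poorly will show itself by a larger drop in signal.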